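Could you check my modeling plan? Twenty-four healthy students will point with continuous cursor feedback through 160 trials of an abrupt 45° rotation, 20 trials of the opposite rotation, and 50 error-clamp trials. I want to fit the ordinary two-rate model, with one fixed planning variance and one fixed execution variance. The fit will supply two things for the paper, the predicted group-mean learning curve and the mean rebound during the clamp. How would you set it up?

Your ordinary model suits this job. Fixed variances become a concern when someone wants to measure the noise itself. In tasks like yours, scatter around the learning curve grows during training, and a model that cannot follow it may divide the variance wrongly between planning and execution. For that purpose, I would let planning noise change across trials.

Both of your outputs, however, are means. In this linear model, the expected trajectory is set by the retention rates, error sensitivities and schedule, and constant noise is adequate for estimating those parameters.

Update each state as x(n+1) = A·x(n) + B·e(n), where e is the cursor error, signed so that learning reduces it. Give the fast state the lower retention A and the higher sensitivity B, and sum the states to predict hand angle. Set e to zero on clamp trials, where rebound emerges as the fast state decays and uncovers the slow one.

Fit each student as planned, average the predicted trajectories, and plot them over the observed group mean.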